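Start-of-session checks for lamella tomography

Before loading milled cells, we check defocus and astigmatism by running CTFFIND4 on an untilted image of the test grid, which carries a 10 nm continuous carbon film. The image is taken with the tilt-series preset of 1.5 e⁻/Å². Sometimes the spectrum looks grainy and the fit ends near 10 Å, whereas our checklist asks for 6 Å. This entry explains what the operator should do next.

Lengthen the exposure for the test image.

1. Confirm that the beam is on the carbon film. In a cellular lamella, extra dose mostly improves the confidence score, while the fit's reach depends on thickness, probably because different depths blur one another's outer rings. A 10 nm film spans too little defocus for that to matter, so a grainy spectrum can be treated as ordinary counting noise.
2. Take another image at about 20 e⁻/Å² with the same focus and magnification. The film does not need protecting, and more electrons lift weak rings above the noise.
3. Refit with unchanged settings, making sure the fitting range extends past 6 Å. Read the fitted resolution itself, since that is what the checklist specifies.
4. If it passes, correct any astigmatism and continue. If it fails, look for drift and check the alignment, because a longer exposure cures neither.
5. Restore the tilt-series preset before imaging cells. Their exposure is set by the total dose budget, and an improvement on carbon does not predict one on lamellae.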